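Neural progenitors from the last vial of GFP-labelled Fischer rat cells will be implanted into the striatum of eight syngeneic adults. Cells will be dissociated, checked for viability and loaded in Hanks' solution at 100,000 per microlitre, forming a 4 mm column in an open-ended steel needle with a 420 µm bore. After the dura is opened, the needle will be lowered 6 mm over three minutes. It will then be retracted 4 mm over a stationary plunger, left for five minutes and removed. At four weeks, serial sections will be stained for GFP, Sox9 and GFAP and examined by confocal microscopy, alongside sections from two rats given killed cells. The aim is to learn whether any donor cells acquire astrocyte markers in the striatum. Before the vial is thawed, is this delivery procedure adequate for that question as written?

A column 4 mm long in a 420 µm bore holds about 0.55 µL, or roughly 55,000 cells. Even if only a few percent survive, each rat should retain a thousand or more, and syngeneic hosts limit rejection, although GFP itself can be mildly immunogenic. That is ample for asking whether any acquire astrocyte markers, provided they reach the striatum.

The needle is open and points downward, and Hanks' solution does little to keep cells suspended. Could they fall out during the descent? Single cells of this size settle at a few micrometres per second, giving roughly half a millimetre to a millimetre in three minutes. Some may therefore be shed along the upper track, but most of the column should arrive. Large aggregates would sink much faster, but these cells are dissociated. The opening also lets material in, so brain tissue may push into the bore on the way down and crowd or displace part of the load. That would matter for a graft whose shape had to be preserved. These are loose cells in saline, with no arrangement to lose, and they will be scored individually for markers. Some loss or mixing with host tissue leaves that question answerable.

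Retracting over a stationary plunger then lays the suspension into the vacated track, and the five-minute wait limits reflux. The deposit will run from about 6 mm to 2 mm deep, so its top may lie in corpus callosum or cortex, but serial sections will show which cells are in striatum. Reactive host astrocytes and fluorescent debris could mimic labelled donor cells. Confocal imaging helps separate overlapping cells, while the killed-cell recipients show what debris alone produces.

Enough cells should reach the target to show whether any acquire astrocyte markers. The procedure is adequate as written, and the vial can be thawed.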